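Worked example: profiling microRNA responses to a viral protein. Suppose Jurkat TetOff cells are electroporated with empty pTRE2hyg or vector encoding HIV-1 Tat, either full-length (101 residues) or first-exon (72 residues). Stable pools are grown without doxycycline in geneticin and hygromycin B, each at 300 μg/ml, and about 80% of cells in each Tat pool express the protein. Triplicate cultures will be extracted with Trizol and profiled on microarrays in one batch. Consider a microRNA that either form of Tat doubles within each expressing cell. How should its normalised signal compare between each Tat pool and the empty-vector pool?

Only 80% of each Tat pool expresses the protein, and the array averages over all cells. Assuming that non-expressing cells stay at baseline and RNA content is similar, the relative signal is (0.8 × 2) + (0.2 × 1) = 1.8.

Might Tat levels exceed those in infected cells? That would bear on extrapolating to infection, but the doubling in these cells is given, so it cannot alter this comparison. Vector backbone, antibiotic selection and processing are shared by all pools.

Within the array's linear range, both Tat pools should therefore read about 1.8 times the empty-vector pool, a log2 difference of roughly 0.85, with no expected difference between Tat101 and Tat72.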